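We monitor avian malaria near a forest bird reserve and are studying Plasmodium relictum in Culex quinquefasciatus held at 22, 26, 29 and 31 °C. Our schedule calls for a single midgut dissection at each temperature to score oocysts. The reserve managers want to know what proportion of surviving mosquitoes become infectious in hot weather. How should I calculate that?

Add salivary gland dissections, because heat may stop infections after oocysts form. In laboratory Anopheles gambiae carrying Plasmodium falciparum, most established infections never reach the glands at a constant 30 °C. Your species may have a different threshold, so measure it directly.

At each temperature, examine 10–60 mosquitoes daily until sporozoite prevalence levels off. Divide that plateau by oocyst prevalence to estimate conversion, with an uncertainty interval. Give conversion its own temperature curve, separate from establishment and development speed. The eventual infectious proportion is oocyst prevalence multiplied by conversion.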